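To gauge how much fluid Hydra cells engulf, microscopists count the actin cups that do the engulfing. Gadolinium raises that count markedly, yet dye-filled vesicles don't detectably increase. Cups may stall, or the dye may go unseen. Either way, evidence that a process has begun doesn't establish that it has finished.

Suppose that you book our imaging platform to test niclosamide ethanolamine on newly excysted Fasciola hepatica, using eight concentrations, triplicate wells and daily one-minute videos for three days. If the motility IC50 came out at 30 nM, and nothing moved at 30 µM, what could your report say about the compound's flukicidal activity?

Our videos, like cup counts, capture something short of the claimed outcome, and so credit cases that go no further. Loss of movement is your cup, and death your filled vesicle. For flukes the gap is established: this compound can leave juveniles motionless but alive for days at such doses. A claim of total killing could be badly wrong.

However low the IC50 or complete the stillness, please report "motility inhibition", and enter survival as "not determined". More videos won't change that. To claim killing, book fluorescence imaging directly after your final recording. Wash the same animals, then stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C, protected from light. Count red-only flukes as dead, and describe green-only ones as immobilised but viable.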